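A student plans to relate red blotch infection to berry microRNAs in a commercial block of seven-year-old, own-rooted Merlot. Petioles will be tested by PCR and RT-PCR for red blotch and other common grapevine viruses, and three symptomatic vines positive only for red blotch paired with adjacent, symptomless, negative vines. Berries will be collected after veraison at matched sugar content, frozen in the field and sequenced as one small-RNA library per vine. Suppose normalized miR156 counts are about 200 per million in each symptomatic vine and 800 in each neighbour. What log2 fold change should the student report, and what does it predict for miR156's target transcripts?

Small-RNA sequencing counts each microRNA, and normalizing those counts lets us compare libraries of different depths. In plants, miR156 guides Argonaute to transcripts of SPL transcription factors, causing their cleavage or repressing their translation. Target abundance therefore tends to move opposite to miR156.

Targeted PCR detects only what its primers recognize, so could a missed infection explain the difference? Another virus would have to follow red blotch status across all three adjacent pairs, which is unlikely for an incidental infection. Undetected red blotch in the symptomless controls would tend to shrink the contrast, and their counts agree with one another. Neither possibility gives a good reason to doubt this consistent difference.

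The ratio of infected to control counts is 200/800, or 0.25, so the student should report a **log2 fold change of −2**, a fourfold reduction. With less repression, miR156-targeted SPL transcripts are predicted to be **more abundant in infected berries**, although not necessarily by fourfold.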